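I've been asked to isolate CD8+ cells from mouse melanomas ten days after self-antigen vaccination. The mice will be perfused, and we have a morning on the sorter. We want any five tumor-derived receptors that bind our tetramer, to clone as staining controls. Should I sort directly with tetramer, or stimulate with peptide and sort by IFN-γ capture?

Stray blood cells are the obvious worry, but perfusion limits those. What gives me pause is selecting through a signal that affected cells may fail to show, since they then drop out unseen. In these tumors, tetramer misses some peptide-responsive cells, probably through low receptor density or affinity. That would spoil a total, or a functional fraction built on it.

But I need neither a total nor a representative sample. Any five binders will do, however many cells I overlook, and tetramer selects for the very property we want. I'll stain unstimulated suspensions, sort single live CD8+ cells that are clearly tetramer-positive, and recover their paired receptor chains as usual.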